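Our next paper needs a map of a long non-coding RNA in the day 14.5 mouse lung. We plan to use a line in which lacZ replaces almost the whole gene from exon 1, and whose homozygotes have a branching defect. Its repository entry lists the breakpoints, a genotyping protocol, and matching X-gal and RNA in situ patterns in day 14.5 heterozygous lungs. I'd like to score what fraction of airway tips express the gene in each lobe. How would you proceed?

Use this line as it stands, and score the tips by ordinary X-gal staining of heterozygotes.

The time to hesitate over such an allele is when its phenotype, or the gene's known expression, is the only reason for expecting it to stain. Mouse Hotair shows why. Its near-complete replacement from exon 1 gives the tail vertebra phenotype but fails as a reporter, whereas a 0.43 kb replacement from exon 2 does both jobs. Exon 1 replacements stain specifically at many other lncRNA genes, though, and your exact allele already matches the endogenous RNA in your tissue at your stage. That is the evidence a reporter needs, so there is nothing to redesign.

1. Cross heterozygous males with wild-type females, counting noon on the day of the plug as day 0.5.
2. Collect embryos from several litters at day 14.5, and genotype their yolk sacs with the repository protocol.
3. Take heterozygous lungs for mapping, since the branching defect would distort counts in homozygotes. Keep wild-type littermate lungs as your routine background control.
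4. Fix lightly, wash and stain with X-gal under the conditions recorded for the line. Process both genotypes together for the same length of time.
5. Section the lungs, and sample each lobe at regular intervals spaced widely enough to avoid counting a tip twice. If stain penetrates whole lobes poorly, stain frozen sections instead.
6. Set a criterion for a positive tip against the wild-type background before you begin counting.
7. For each lobe, divide positive tips by all tips examined. Summarize across animals, treating each embryo as one replicate.

Cite the repository's RNA comparison in your methods, and report the stained fraction as your measure of expressing tips at day 14.5. You can set up the matings now.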